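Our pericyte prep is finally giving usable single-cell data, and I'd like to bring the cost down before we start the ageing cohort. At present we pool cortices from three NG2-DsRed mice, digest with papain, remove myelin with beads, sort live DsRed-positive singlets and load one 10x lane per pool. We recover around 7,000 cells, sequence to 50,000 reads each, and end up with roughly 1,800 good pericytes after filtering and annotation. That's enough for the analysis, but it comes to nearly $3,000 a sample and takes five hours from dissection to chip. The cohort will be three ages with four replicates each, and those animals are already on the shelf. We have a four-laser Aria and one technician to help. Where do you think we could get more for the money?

The biggest saving is in the sort, since only about a quarter of the cells you sequence end up as usable pericytes. NG2-DsRed also labels oligodendrocyte precursors (OPCs) and vascular smooth muscle, so check what the other 5,200 cells were. If they are mostly other cell types, start with step 1. If they mostly failed QC, try a gentler digest and check your cutoffs, because pericytes contain little RNA.

1. Add antibodies. Sort live DsRed-positive, CD13-positive singlets, with PDGFRα, CD31 and CD45 in a dump channel to remove OPCs, attached endothelium and immune cells. APC for CD13 and BV421 for the dump, shared with DAPI, keep clear of DsRed. This adds about 30 minutes, and you should confirm that the epitopes survive papain. Some smooth muscle will remain.

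2. Sequence fewer cells. At 60 to 70% pericytes, 3,000 recovered cells give you the same yield for under half the reads. Downsample your existing data to 25,000 reads per cell too, and use that depth if your genes of interest hold up.

3. Share lanes. Running one pool of each age together takes you from twelve lanes to four and balances age across batches, provided the ages are available together. Hashtag antibodies can go in with the stain, but test their labelling on pericytes. Lipid tags or 10x on-chip multiplexing are alternatives.

4. Try a 20 to 25% BSA spin in place of the myelin beads. It is cheaper and easy to run in parallel, but keep the beads if yield falls or sorting slows.

Nine mice is a heavy day for two people. If it stretches the prep much beyond five hours, consider fixing sorted cells for 10x Flex, after checking that your yield meets its input requirement.

Keep all four replicates and three mice per pool, since yield often falls with age. Before touching the cohort, run one pilot including a spare old animal, then freeze the protocol.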